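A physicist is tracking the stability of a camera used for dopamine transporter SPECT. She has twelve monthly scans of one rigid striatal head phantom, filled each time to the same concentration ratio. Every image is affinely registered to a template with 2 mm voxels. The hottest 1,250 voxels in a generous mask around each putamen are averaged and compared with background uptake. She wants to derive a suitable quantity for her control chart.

Begin with a striatal compartment of physical volume V. An affine transformation with determinant DET gives it a template volume of V × DET. Selecting N voxels of volume v therefore samples a fraction Nv / (V × DET). The smaller that fraction, the more the selection concentrates on the bright center, and the higher its mean.

Among adult patients, this fraction varies systematically. DET is inversely proportional to head volume, while V grows only as head volume^0.4, so registered striatal volume follows DET^0.6. Comparing different heads then calls for multiplying the count by DET^0.6.

Here, all twelve images show the same rigid object. V is constant, and so is DET, apart from slight registration noise. A constant N consequently samples the same fraction every month, leaving no head-size bias to remove.

The usual calculation is appropriate. For each side, she should compute the specific binding ratio as (mean of the hottest 1,250 voxels / background uptake) − 1, plot it against date, and investigate departures from her usual tolerance by checking the filling and the camera.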